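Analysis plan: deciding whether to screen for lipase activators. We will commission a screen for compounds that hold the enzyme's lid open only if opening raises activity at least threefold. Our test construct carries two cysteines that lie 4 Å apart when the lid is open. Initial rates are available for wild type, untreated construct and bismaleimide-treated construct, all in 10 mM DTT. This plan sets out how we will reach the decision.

The decision will wait until we have a verified unlocked baseline. We expect the untreated construct to be at least partly locked by a spontaneous disulfide, which 10 mM DTT may leave intact. If a fraction f is locked, activities add linearly and both links work equally well, apparent activation cannot exceed 1/f. A half-locked baseline would cap it at twofold and cancel the screen regardless of the true benefit.

All three proteins will be reassayed in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Because bismaleimide withstands reduction, loss specific to the untreated construct will count as evidence of a disulfide. Shared losses will count as general inhibition. More than 50 mM may be necessary, but that figure has little support and may not transfer to a lipase.

We will select the lowest concentration and shortest incubation giving a low plateau in untreated-to-crosslinked activity, maintain that DTT during measurement, and confirm reduction by mass spectrometry of acid-quenched, denatured, alkylated samples. Only crosslinked activity divided by this baseline will be tested against the threefold criterion.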